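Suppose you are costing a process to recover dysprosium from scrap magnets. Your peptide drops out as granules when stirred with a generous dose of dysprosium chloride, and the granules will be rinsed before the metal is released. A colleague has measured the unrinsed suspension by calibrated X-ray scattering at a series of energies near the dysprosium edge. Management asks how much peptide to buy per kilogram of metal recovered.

Your order depends on what stays bound. A homogeneous-sphere fit also counts salt accumulated in the granules, even after blank subtraction, so you might buy a tenth of what you need.

Instead, fit the nonresonant, cross and resonant curves together with spheres of peptide·Dyₓ, separate DyCl₃ and water. Metal density is then xn₁ + n₂, where n₁ and n₂ count complex and salt units per volume. Budget from x alone: each mole of dysprosium needs at least 1/x moles of peptide. Scattering cannot fix x uniquely, so assay a washed pellet before ordering.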